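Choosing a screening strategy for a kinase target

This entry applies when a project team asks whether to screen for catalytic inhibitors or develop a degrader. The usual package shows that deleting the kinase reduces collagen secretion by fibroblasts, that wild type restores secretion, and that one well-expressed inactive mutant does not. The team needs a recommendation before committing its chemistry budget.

1. Add a second inactive substitution before choosing, because a folded mutant may also have lost binding functions.
2. Titrate ATP binding, because inactive proteins differ. PKCα D463N loses over 1,000-fold in affinity, whereas D463H loses about 100-fold and behaves more like wild type.
3. Retest secretion at equal expression with wild-type and vector controls. Experience varies among labs, so check each target.
4. Consider a degrader if either mutant rescues, since blocking catalysis may be insufficient. Favor inhibitors if both fail, one is normally regulated, and acute inhibition agrees.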